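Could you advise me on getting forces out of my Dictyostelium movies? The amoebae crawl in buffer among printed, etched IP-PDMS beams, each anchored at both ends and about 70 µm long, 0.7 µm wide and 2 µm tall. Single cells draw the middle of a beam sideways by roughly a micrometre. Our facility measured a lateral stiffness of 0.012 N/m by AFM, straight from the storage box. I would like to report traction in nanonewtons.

Have the stiffness remeasured in buffer first. Immersion alone can soften such beams about sixfold, so your apparent 12 nN may be nearer 2 nN. Warming or two days of soaking should add little.

Mount the chip at 90° so that the AFM pushes across the beam's thin width. Choose a calibrated tipless cantilever with stiffness k_c within threefold of 0.002 N/m. Under buffer, take slow curves on rigid substrate and at midspan. With S as the rigid slope divided by the beam slope, and θ as the cantilever tilt, k = k_c/[(S − 1)cos²θ]. Confirm linearity over your deflections and stability over a movie's duration. Then multiply k by the live midspan deflection, keeping events where the beam recoils after its lone amoeba leaves.

Do not substitute or adjust with a model that omits prestress, because even wet beams can be three to eight times stiffer than it predicts. Until you have AFM time, divide the dry value by six and call the forces provisional, since that factor rests on one design and process.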